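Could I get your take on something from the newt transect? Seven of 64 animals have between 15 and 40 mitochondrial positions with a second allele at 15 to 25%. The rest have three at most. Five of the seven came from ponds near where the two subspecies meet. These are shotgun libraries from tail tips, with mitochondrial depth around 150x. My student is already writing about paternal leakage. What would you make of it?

My first bet is DNA from a second newt, and I'd ask the student to hold off. Even 1% divergence between subspecies would give about 160 mixed positions, so 15 to 40 is too few for leakage between them unless their mitogenomes are very similar. The geography is also weak evidence, since neighbouring animals are often processed together and mixtures show up best where haplotypes differ.

The quickest test is to plot the mixed sites along the genome, reconstruct each minor haplotype and compare it with all 64 consensuses. There are four explanations worth considering.

1. Contamination predicts a complete second haplotype, often matching an animal clipped, extracted or indexed alongside it. Check the field order, plate map and whether the indexes were unique dual pairs. Re-extraction and a fresh library should remove laboratory contamination, but carryover on scissors may require new tissue.

2. Reference bias predicts that the seven carry a mitochondrial lineage distant from your mapping reference, perhaps the other subspecies'. This can inflate mixed sites even at your depth and allele fractions, possibly because real reads align poorly in divergent stretches. If a consensus tree sets the seven apart, suspect this first. Map them and some clean animals to a reference from each lineage separately. If each group looks worse on the other's, recount all 64 against their own lineage's reference.

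3. Nuclear copies of mitochondrial DNA predict sites that cluster in one stretch or recur across animals, sometimes with stop codons or mates in nuclear sequence. They could also track subspecies ancestry. Check nuclear depth, because you have about 30 minor reads per site, which would take many copies in a shallowly sequenced newt genome. Long-range PCR should usually remove this signal. A local jump in depth could also indicate a mitochondrial duplication. In either case, mask the region.

4. Real heteroplasmy from leakage predicts a second allele at essentially every position separating two local haplotypes, at a consistent fraction and with intact genes. That looks just like contamination in one library, so it has to survive independent sampling.

Unless remapping explains it, I'd re-extract the seven and a few clean controls on another day, ideally from fresh swabs or tissue, and sequence long-range amplicons. If the same mixtures persist, leakage becomes a serious candidate, and nuclear evidence of hybrid ancestry would strengthen it, although showing paternal transmission directly needs parents and offspring. Meanwhile, the haplotype comparison is a good afternoon's job for your student.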